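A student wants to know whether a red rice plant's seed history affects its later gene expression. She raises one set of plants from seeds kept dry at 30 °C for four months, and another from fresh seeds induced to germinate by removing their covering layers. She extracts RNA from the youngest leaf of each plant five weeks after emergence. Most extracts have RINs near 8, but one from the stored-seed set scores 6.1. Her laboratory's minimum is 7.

Question 1. When could a score near 6 be an expected treatment effect?

Answer. It could be expected in imbibed, ungerminated seeds after months of warm, dry storage, which can lower RIN by about two units across the group.

Question 2. Does that explain this extract?

Answer. No. Her RNA was made in new leaves long after storage, and the other plants in that set score normally.

Question 3. How should she proceed?

Answer. She should retain the minimum of 7, check her handling and re-extract the failed sample.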